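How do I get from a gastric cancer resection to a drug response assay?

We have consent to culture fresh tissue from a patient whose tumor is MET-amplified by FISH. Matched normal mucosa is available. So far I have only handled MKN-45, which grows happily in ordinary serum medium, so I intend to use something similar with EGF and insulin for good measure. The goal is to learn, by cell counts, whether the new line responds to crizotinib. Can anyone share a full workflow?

The most important change is to include human HGF, the ligand for MET, on the day you plate. MKN-45 signals without it, but amplification does not guarantee that behavior. Your tumor may rely on stromal HGF, and serum, EGF and insulin may not fill the gap. Cells that hardly divide will then give similar counts in drug and vehicle, even if their growth depends on MET.

This advice rests on limited mouse mammary work, and findings elsewhere are mixed, so the workflow tests whether it applies to you.

1. Prepare DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Gastric tissue may need adjustments to this base.

2. Put most of the digest into that medium with 250 ng/mL HGF, renewing it at each feed. Culture the remainder without HGF.

3. Track MET copy number by qPCR from the tumor through early passages, normalizing to a reference gene and the mucosa. Falling values suggest that other cells are taking over or the amplicon is being lost.

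4. Bank vials, then step HGF down to the least that sustains both growth and amplification. The initial dose is not a proven optimum.

5. Take a starting count and give three days of vehicle, HGF alone, 500 nM crizotinib alone, or both. Treat a non-amplified line likewise.

6. Work out doublings as log2(final count/starting count). Compare drug and vehicle at equal HGF, and never call resistance against a control that did not grow.

7. Check by immunoblot that phospho-MET goes up with ligand and down with drug.

Ligand-dependent cells will gain growth from HGF and lose that gain under crizotinib. MET-independent cells will grow alike in all four conditions. Drug-sensitive growth without HGF points to constitutive or autocrine signaling. In that case drop the supplement, which can blunt the inhibitor. Bear in mind, too, that deriving cells in HGF may favor those that need it.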